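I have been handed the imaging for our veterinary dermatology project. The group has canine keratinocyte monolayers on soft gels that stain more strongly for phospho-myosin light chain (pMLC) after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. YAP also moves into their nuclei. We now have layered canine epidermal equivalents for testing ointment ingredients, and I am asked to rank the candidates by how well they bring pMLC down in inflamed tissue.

That ranking assumes inflammation raises pMLC in the equivalents. In human models, this mixture can raise it in monolayers yet lower it in stratified epidermis within a day, and soft gels do not remove the disagreement. If dog tissue behaves likewise, I could reward ingredients for deepening the defect.

The upper cells depend on junctions and differentiation, which these cytokines impair, so my working prediction is a fall. That mechanism is unproven and even the human evidence is thin. I need to establish the direction in dog tissue before ranking anything.

First, I will validate both antibodies on untreated equivalents. I will look for cytoplasmic phospho-Ser19, strongest basally, and phospho-Thr18/Ser19 around spinous and granular cells.

Next, I will stimulate independent pilot batches alongside monolayers. At 24 hours, I will subtract background from mean intensity and divide treated by control separately for each model. After measuring the whole epidermis, I will go through each layer and score border continuity. Only the tissue pilots will set my expected effect size.

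If tissue staining fades, CCL20 induction and brighter monolayers will tell me that stimulation worked.

I will also stain keratin 10, E-cadherin and β-catenin, adding a 48-hour harvest to catch protein loss. Junctional transcripts could stay flat and mislead me.

YAP gets its own measurement, nuclear mean over adjacent cytoplasmic mean after background subtraction. It can rise, and junctions can break, whichever way pMLC moves.

Finally, I will use inhibitors to separate junction effects from motor effects. Blebbistatin and Y-27632 themselves disrupt monolayer junctions and raise nuclear YAP, so I need inhibitor-only controls. KD025 at 20 μM may protect junctions without shifting diphosphorylated MLC, though it could act off target.

I will propose ranking ingredients by return toward untreated tissue, with junctions, YAP and pMLC scored separately.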